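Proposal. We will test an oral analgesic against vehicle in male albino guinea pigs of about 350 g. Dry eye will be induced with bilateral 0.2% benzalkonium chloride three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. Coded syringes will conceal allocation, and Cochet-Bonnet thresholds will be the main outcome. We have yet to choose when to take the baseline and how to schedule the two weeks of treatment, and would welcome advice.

Review. Observer bias would be most reviewers' first concern, and the coded syringes deal with it.

The open decision is when an induced condition counts as established. It is tempting to suppose that a steady insult produces a steadily growing effect, so that starting early merely gives a milder version. But early damage and the later condition can push one measurement in opposite directions.

That happens to touch sensitivity here. A baseline in the second week risks recording numbness, probably from acute injury. You might abandon a working model, or see sensitivity rise during treatment and blame the drug.

The observed course is near-anesthesia, sometimes with ulcers, around day 10, followed by hypersensitivity by day 21 on unchanged doses. The crossover has not been mapped, so day 21 is the supported choice, though perhaps not the earliest.

Record sensitivity before induction, include saline controls, and agree on veterinary monitoring and humane endpoints. On day 21, start the filament at 60 mm and shorten it by 5 mm until two of three touches cause a blink. Randomize when edema and ulcers have largely resolved, dry eye signs remain and sensitivity exceeds that of controls. Treat from day 22 through day 35, maintaining both inducing agents, and compare groups on the same days, since untreated sensitivity tends to keep rising.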